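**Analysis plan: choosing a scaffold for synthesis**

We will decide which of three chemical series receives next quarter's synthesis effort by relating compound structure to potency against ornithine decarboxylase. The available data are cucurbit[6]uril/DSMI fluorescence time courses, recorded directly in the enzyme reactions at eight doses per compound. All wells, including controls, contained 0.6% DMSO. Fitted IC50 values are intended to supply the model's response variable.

A ranking fitted straight to these traces could select a scaffold on noise. DMSO competes with DSMI for cucurbit[6]uril, and 0.6% removes roughly nine tenths of the signal, which normalising to vehicle cannot restore.

We will therefore remeasure before modelling. Reactions will run without reporter, and timed aliquots will be diluted at least 120-fold into it and read promptly, giving at most 0.005% DMSO. Because that limit is provisional, we will confirm it by solvent titration. Potencies will enter the model only after matched putrescine standards show that the diluted product is measurable.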